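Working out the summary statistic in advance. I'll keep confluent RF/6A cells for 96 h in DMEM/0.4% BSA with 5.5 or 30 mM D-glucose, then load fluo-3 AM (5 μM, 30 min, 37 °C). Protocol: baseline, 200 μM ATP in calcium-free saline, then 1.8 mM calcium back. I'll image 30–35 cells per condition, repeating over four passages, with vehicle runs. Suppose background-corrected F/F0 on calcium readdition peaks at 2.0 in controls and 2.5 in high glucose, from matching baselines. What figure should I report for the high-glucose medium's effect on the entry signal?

I first need to separate the response from the resting fluorescence. F/F0 is 1 before anything happens, so the rises are 1.0 in controls and 1.5 in high glucose. Dividing 2.5 by 2.0 would give 25%, but that includes the baseline in both numbers.

Does fluo-3 normalisation suit these cells? It relies on cells staying in place, retaining cytosolic dye and starting at comparable resting calcium, with responses below saturation. A flat, adherent RF/6A monolayer suits it well, the baselines match, and vehicle runs will reveal drift or leakage. Peaks of 2 to 2.5 should be within the dye's working range. Its response does curve, so the percentage describes fluorescence and probably somewhat understates the difference in the calcium rise.

I also consider whether the ATP transient has ended before calcium returns. A residual difference of 0.5 would be needed to explain the whole effect, which is unlikely once the response has decayed in calcium-free saline and would be obvious in the traces. Any small residual can be handled by measuring from the level just before readdition.

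The extra glucose adds about 25 mOsm, or roughly 8%, which could contribute to the effect. But the quantity requested is the effect of the high-glucose medium, and that includes its osmolarity. A mannitol control would be needed to attribute the effect specifically to glucose, but would not change this figure.

I would report a 50% larger peak calcium-entry signal in high-glucose medium, with ΔF/F0 of 1.5 versus 1.0. I would calculate the comparison within each passage and give the uncertainty across the four passages, describing it as a change in fluo-3 signal rather than in calcium concentration or flux.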